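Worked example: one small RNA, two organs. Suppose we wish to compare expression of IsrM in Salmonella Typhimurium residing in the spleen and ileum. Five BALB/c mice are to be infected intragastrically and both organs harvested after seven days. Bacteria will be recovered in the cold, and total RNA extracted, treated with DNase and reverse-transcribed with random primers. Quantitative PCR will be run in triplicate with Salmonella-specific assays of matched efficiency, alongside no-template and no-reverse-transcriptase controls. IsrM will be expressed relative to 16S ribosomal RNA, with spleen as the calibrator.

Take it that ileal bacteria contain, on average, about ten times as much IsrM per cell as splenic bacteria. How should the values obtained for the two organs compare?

The denominator deserves a moment's thought, because 16S rRNA is not present in a fixed number of copies per bacterium. Ribosome content rises with growth rate, and Salmonella need not grow equally fast in the two organs. The measured ileum-to-spleen ratio will equal the true IsrM ratio per cell divided by the corresponding 16S ratio per cell.

To erase a tenfold difference, ileal bacteria would need about ten times as many ribosomes as splenic bacteria. That is roughly the contrast between cells growing at full speed in rich broth and cells growing slowly in a poor medium. It is an unlikely contrast between population averages in two infected tissues seven days into infection, where both populations face host restriction and contain a mixture of growing and slowly growing cells. As a rough estimate, a difference of up to two- or threefold is more plausible. If ileal bacteria had twice as much 16S, the result would be fivefold, and if they had half as much, it would be twentyfold. This limits how literally we should read the exact number, but the ileum remains clearly higher.

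For the calculation, take each organ's ΔCt as the IsrM Ct minus the 16S Ct, which corrects for the different numbers of bacteria recovered. Then subtract the splenic ΔCt from the ileal ΔCt for each mouse. With matched efficiencies near 100% and similar ribosome content, a tenfold excess gives a ΔΔCt of about −3.3, and 2 raised to the power 3.3 is about 10. Technical triplicates are averaged first, leaving five paired comparisons.

With the spleen set to 1, the ileum should therefore come out at roughly 10, reported as IsrM abundance relative to 16S rRNA.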